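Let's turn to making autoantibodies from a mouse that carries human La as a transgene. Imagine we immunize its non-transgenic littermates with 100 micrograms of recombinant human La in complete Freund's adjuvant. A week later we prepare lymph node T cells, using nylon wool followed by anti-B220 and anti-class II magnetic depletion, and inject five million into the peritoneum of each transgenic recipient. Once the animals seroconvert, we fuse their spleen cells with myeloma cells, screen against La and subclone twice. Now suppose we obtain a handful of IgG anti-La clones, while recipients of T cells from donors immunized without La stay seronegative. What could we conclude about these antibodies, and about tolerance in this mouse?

Human La is foreign to the donors but self to the recipients, so the transfer supplies T cell help that the transgenic mice presumably lack. The interpretation depends on whose B cells respond.

Primed donor B cells could travel with the T cells, and your control would not reveal this, since its donors never saw La. However, nylon wool followed by two depletion markers should leave very few, of which only a small fraction would recognise La. Plasmablasts might escape depletion more readily, but they are mostly short-lived and unlikely to supply spleen hybridomas weeks later. Rare donor cells would have to expand and dominate in an unirradiated host with a complete B cell compartment, so recipient origin is much likelier. Detecting the transgene in the hybridomas by PCR would confirm it.

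Screening on recombinant La could also select antibodies against bacterial contaminants or denatured protein. That is unlikely to dominate, because the recipients were never injected with that preparation and their available antigen is their own La.

You could reasonably conclude that these are class-switched autoantibodies, made by recipient B cells responding to endogenous human La with help from La-primed donor T cells. La-reactive B cells therefore survive and can be activated, and the normal absence of autoantibody rests largely on tolerance in the T cell compartment. This would not show that B cell tolerance is wholly absent, how the T cells are tolerised, or whether the antibodies bind mouse La or cause disease.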